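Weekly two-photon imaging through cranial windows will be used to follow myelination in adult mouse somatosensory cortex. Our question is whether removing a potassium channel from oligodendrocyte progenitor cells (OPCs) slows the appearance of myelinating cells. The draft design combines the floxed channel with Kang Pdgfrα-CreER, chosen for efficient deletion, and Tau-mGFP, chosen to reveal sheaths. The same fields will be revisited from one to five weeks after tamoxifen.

The imaging cohort will instead carry Rivers Pdgfrα-CreERT2, with its provenance verified. Following a cell requires telling it from its surroundings, and Kang with Tau-mGFP can fill the cortex with apparently nonspecific GFP, despite behaving well with Rosa26-YFP. The labeling is in the tissue, so changing microscopes will not remove it. Neither cutting tamoxifen to one dose nor waiting a month is likely to help.

This warning has a narrow evidence base, and the cause is unknown. Before implanting windows, we will stain pilot brains for GFP and PDGFRα at days 7 and 30, include vehicle-treated and Cre-negative animals, and proceed only if lineage cells are individually identifiable.

Rivers labels a subset of OPCs themselves, so only green cells bearing internodes will count as myelinating. Histology must show comparable OPC labeling between genotypes.

With roughly half of OPCs recombined, unchanged myelination would be inconclusive. A parallel Kang cohort without Tau-mGFP will receive 0.2 mg/mL EdU in water for about 24 days, beginning on day 7. After verifying that nearly all OPCs incorporated EdU, we will compare densities of EdU-positive, CC1-positive oligodendrocytes.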